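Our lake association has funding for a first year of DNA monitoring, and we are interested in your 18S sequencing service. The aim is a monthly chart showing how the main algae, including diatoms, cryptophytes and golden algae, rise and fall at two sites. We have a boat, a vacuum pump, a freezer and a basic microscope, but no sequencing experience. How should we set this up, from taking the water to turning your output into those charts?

I would pair monthly DNA samples with chlorophyll measurements and simple microscope counts. Sequencing gives each group's share of the reads, which can fall just because another group grows, so it cannot show changes in abundance alone.

1. Before starting, confirm filter type, extraction and shipping with us, and request a table of read counts with identifications. Around 50,000 reads per sample is ample.

2. Sample the same spots at a similar time of day, using a weighted hose to collect the top two metres. Record temperature and Secchi depth, and keep the water cool and dark.

3. Within a few hours, pass it through 200 micrometre mesh to remove larger animals. Gently pump 250 to 1,000 mL onto a 47 mm, 0.8 micrometre polycarbonate filter, recording the volume. Make a spare.

4. Wear gloves, clean equipment between sites with tenfold diluted bleach, and rinse thoroughly. Filter distilled water as a blank each trip.

5. Freeze filters in labelled tubes at minus 20 °C, avoiding automatic defrost. Ship the first month's frozen as a trial, then the rest together.

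6. Preserve 100 mL of unsieved water with about 1 mL of Lugol's iodine and store it in the dark. Filter another 500 mL onto glass fibre, freeze it in foil, and have a water laboratory measure chlorophyll within three weeks.

7. In a spreadsheet, remove animals, fungi, land plants, ciliates and other nonalgae, including known colourless golden algae and cryptophytes. Divide each group's reads by the remaining total. Label the cryptophytes "pigmented and colourless combined", because other colourless ones, which eat bacteria, can apparently receive the same names as their algal relatives and may outnumber them.

8. Plot monthly stacked percentage bars for each site, with chlorophyll underneath. Follow each group through time, since differences in gene copies exaggerate some, especially dinoflagellates.

Use your microscope to check the big peaks. To chart the photosynthetic cryptophytes alone, have chloroplast-bearing cells counted in each month's Lugol's samples, which will also show whether the reads track them in your lake. If actual quantities matter most, pay for professional counts of all the algae, even at the cost of less sequencing. Those also cover cyanobacteria, which cause most toxic lake blooms and which 18S misses entirely.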